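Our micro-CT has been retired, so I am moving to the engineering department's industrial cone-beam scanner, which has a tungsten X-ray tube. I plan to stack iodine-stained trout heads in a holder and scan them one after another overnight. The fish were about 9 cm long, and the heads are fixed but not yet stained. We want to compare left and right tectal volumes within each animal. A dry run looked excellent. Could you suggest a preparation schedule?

Put lens removal at the top of your schedule. An industrial tube also emits a broad spectrum, so iodine-laden lenses will filter out its softer X-rays. This beam hardening can throw shadows and streaks across the tectal borders you want to compare. Your dry run lacked the iodine that causes it, and rescaling to air and water won't help.

1. On the first day, open a small slit along each corneal rim, keeping the tissue moist. Snip the suspensory ligament and accommodatory muscle and lift the lens clear. Leave both eye cups seated and avoid pulling, which could disturb the brain through the optic nerve.
2. With skulls unopened, give each head 50 mL of aqueous 1% iodine plus 2% potassium iodide (w/v). Stir at room temperature and replace it every day.
3. Budget four days, but image a spare daily at constant settings. Finish when the tectum has crisp borders and good contrast, and its interquartile range has peaked and eased.
4. Check around both orbits before committing the batch, because this artefact is only thinly documented and has not been quantified. Report shrinkage for each side.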